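Faint staining with the antibody MEM154 invites the conclusion that an engineered cell line lacks the V variant of the receptor CD16A. That rule holds for donor natural killer cells, but engineered lines can carry V and still stain poorly, probably because they display much less receptor. A test established where signal is abundant may overlook it where it is scarce.

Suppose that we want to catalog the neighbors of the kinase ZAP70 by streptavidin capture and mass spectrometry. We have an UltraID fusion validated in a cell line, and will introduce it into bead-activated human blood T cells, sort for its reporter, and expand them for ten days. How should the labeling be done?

The validation belongs to one kind of cell and the experiment to another, whose response may fall below detection. The readily labeled cell line corresponds to the brightly stained donor cells. Copying its conditions could make real neighbors seem absent, just as V does.

The receptor problem is solved by sequencing, but here the assay itself can be strengthened. UltraID's usual 50 µM biotin for ten minutes can fail in expanded primary T cells, so begin with 500 µM for 16 hours, or about two hours if timing matters. Retain normal biotin-containing medium, since deprivation reportedly stresses T cells, and judge background against GFP-UltraID and cultures without added biotin.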